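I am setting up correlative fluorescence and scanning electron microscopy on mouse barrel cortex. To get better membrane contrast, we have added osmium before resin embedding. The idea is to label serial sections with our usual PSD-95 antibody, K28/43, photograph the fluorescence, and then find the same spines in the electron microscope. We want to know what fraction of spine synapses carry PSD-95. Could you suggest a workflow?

Begin by choosing the antibody again, because adding osmium changes which clones work. On osmicated tissue, K28/43 produces dense nonspecific labeling. The images may look bright, but chance overlap with spines would make your fraction meaningless. Its success in your earlier mouse blocks does not carry over.

Obtain the sibling clones K28/38, K28/74, K28/86 and K28/91, which tolerate osmium. Run a dilution series of each on consecutive 70 nm sections from several of the new blocks, since your exact processing is what they must withstand. Add synapsin and an independent PSD-95 antibody, checking that those also label properly.

Accept a clone if its puncta generally persist through two or more sections, face presynaptic terminals and spare nuclei and inhibitory contacts. Your electron micrographs provide a useful check on all of this. Among acceptable clones, favor one that finds many synapses per volume with few stray puncta, and keep it for every animal. Verify an unexpectedly low labeled fraction with the runner-up.

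Try the siblings before weakening fixation or removing resin. The former can compromise other targets, and the latter damages the ultrastructure you need.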